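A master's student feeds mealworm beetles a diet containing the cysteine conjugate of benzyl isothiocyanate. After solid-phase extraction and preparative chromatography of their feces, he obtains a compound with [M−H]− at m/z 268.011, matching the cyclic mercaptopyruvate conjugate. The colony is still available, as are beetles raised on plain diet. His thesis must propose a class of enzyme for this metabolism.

**Question 1. Does the isolated compound establish an enzyme class, and what should he measure first?**

It does not. This hydroxy form lacks the cysteine nitrogen, which suggests transamination, but it may arise spontaneously during purification from a nitrogen-retaining 4-amino analogue. His most important measurement is LC-MS of fresh crude extract against the plain-diet control. He should seek an earlier reversed-phase peak at 268.011 − 0.984 = 267.027. The precedent is limited to sulforaphane in one beetle species, so he has to check his own system.

**Question 2. If that peak appears, how can he establish its fate and the source of its nitrogen?**

He should analyze every purification stage and reinject the isolated amino fraction at intervals, looking for its decline as the hydroxy form accumulates. To limit losses during isolation, he should extract freeze-dried feces with pure water, wash with dichloromethane to remove any co-eluting nitrile, proceed directly to preparative HPLC, and freeze-dry.

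He should then feed conjugate containing [¹³C₃,¹⁵N]cysteine, since carbon alone says nothing about nitrogen. The expected gains are four daltons for the amino form and three for the hydroxy form, placing both at nominal 271, where retention time distinguishes them. He must also check whether the amino form co-elutes with the cysteine conjugate, because its ³⁴S isotopologue overlaps that conjugate at 269, or 273 when labeled.

**Question 3. How should he choose the enzyme class and report it?**

Retention of ¹⁵N favors amino group oxidation followed by ring closure, with L-amino acid oxidases as unproven candidates. Before any cloning, he should test tissue extracts for oxygen and keto acid requirements, tracking both products over time. A keto acid requirement, with no amino form in fresh samples or short incubations, favors aminotransferases.

If the amino form is confirmed, his scheme should pass through it, showing oxidation as proposed and the final conversion as spontaneous, possibly during workup. He should add that hydroxy measurements may include converted precursor and that parallel transamination is not excluded.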